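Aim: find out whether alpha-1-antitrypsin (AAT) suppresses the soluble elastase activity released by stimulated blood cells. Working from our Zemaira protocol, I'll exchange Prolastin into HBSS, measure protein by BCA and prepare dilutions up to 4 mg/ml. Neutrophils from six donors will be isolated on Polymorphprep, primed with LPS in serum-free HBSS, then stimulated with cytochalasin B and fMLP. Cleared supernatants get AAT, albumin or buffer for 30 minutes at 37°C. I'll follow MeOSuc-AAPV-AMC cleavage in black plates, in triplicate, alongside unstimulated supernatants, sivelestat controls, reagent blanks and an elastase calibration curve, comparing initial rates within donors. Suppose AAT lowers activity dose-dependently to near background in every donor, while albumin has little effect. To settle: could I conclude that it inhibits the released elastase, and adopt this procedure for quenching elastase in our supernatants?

The balance between inhibitor and enzyme is strongly in your favour. AAT at 4 mg/ml is roughly 75 micromolar. Neutrophils hold about one to two picograms of elastase each, so even complete release from five million cells per ml would give only around 0.2 to 0.3 micromolar. Proteinase 3 and cathepsin G will consume some AAT, but the top dose still leaves roughly a hundredfold excess. Association takes well under a second at that concentration, making 30 minutes ample. The graded part of your curve should lie in the microgram per ml range, with a plateau above it.

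Prolastin is less pure than Zemaira and contains some inactive AAT, so BCA will overstate the active inhibitor. That would matter for a potency comparison, but even a twofold error barely touches your margin, and buffer exchange removes the small excipients. Neutrophil oxidants can disable AAT's reactive methionine, but you add it after removing the cells, when oxidant production has largely stopped. Elastase trapped by alpha-2-macroglobulin could still cleave your small substrate, but the medium is serum-free, and any substantial protected pool would appear as residual activity.

A false fall in signal also seems unlikely. Albumin controls for nonspecific protein effects on the substrate or fluorescence, and initial rates with reagent blanks handle background and substrate depletion. Proteinase 3 can cleave MeOSuc-AAPV-AMC, but much less efficiently than elastase, and suppression to near background means the elastase share has been inhibited regardless. Because AAT meets only cleared supernatant, reduced degranulation cannot explain the result. The covalent complex is also stable enough that dilution into the assay should not restore activity.

I would go ahead as planned. Given the outcome you describe, I am confident that the risk of misreading it is low. You could conclude that the AAT preparation inhibits the released soluble elastase activity and adopt the procedure for quenching supernatants prepared this way, at a dose on the plateau for all six donors.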